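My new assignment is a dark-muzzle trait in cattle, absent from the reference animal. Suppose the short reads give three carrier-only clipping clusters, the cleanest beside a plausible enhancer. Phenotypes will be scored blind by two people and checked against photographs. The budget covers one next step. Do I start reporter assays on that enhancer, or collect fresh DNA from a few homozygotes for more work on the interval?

Misclassified animals don't trouble me much, with blind scoring and photographs. But I would be choosing a target by the neatness of an alignment to a genome that may lack the relevant DNA. Reads with nowhere correct to go can stack on a small matching repeat, all trimmed at its boundary. Neatness then reflects the repeat's edge, and exclusivity to carriers merely reflects who owns the reads.

The enhancer cluster could be such a stack, fed by an insertion at one of the other sites. I might spend the whole budget on an element that is identical in both kinds of animal.

I'll take the fresh DNA, since even my cleanest cluster need not mark a break. All three sites get their own long-range PCR and long-read sequencing, in carriers and noncarriers. Homozygotes will keep a short allele from swamping a long one. I'll then patch the recovered sequence into the reference and realign the cohort, and request money for functional assays once I have an allele that makes all three clusters go away.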